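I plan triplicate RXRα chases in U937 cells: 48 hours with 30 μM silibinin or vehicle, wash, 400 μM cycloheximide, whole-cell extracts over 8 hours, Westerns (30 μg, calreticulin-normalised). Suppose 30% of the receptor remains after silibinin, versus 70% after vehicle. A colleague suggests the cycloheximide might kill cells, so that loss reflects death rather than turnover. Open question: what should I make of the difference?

With synthesis blocked, the fraction remaining relative to each arm's own time zero measures loss of existing receptor, so any difference in starting level after 48 hours drops out.

Could death explain the gap? Cycloheximide at 400 μM is roughly 110 μg/mL, a high but common chase dose, and some apoptosis in U937 cells by 8 hours is plausible. However, both arms receive the same exposure. Each lane also contains 30 μg of protein and is normalised to calreticulin, so simply having fewer cells does not lower the reading.

Death would have to be much greater after silibinin, and the dying cells would have to lose RXRα while keeping calreticulin and staying in the extract. To turn 70% into 30% that way, more than half of the silibinin extract would need to come from cells with no receptor left. That would be a collapse of one culture, obvious at harvest, and nothing here points to it. A modest excess of dying cells would shift the result by only several points.

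Assuming first-order decay, 70% remaining at 8 hours gives a half-life of roughly 16 hours, an extrapolation beyond the chase, while 30% gives roughly 4.6 hours. I'll fit the full time course for each replicate to get the uncertainty. If the triplicates agree, the difference means that silibinin pretreatment speeds RXRα turnover about threefold under these conditions.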